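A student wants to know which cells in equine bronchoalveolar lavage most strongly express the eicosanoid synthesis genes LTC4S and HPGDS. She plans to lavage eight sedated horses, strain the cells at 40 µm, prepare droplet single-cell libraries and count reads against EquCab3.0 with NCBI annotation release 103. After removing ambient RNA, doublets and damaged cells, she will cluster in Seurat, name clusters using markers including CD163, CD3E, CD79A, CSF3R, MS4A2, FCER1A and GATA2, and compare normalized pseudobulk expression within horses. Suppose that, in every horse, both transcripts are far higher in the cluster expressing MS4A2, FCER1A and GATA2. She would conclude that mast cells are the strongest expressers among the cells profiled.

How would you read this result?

Between the airway and the count table, we have several chances to lose cells or misassign their RNA. Lavage collects free cells and leaves most of the airway wall behind. Straining removes clumps, and droplet processing and quality filters tend to lose eosinophils, which are fragile and rich in RNases. Eosinophils are plausible rivals for LTC4S expression, so their loss would undermine a claim about the whole airway. Her conclusion, however, covers only the cells profiled.

Could surviving eosinophils or basophils be hiding in the winning cluster? Both can express GATA2 and components of the IgE receptor. Still, mast cells are a regular component of equine lavage, basophils are rarely seen there, and eosinophils are usually scarce and poorly captured. A cluster with MS4A2, FCER1A and GATA2 together in all eight horses is most plausibly mast cells. Neither target gene is among those naming markers, so the identification has independent support.

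Now we follow the transcripts. RNA from broken cells can enter other droplets, but she removes ambient RNA and doublets, and residual spillover would tend to shrink the contrast. Reads can also go uncounted where the horse annotation cuts a gene's 3′ end short. Since we compare each gene with itself across cell types, that loss should be broadly shared. Different transcript ends could bias it, but are unlikely to create a large advantage for both genes in the same cluster.

At the last step, normalization gives us each gene's share of a cell type's RNA. Abundant macrophages could still contribute more transcripts overall, and RNA does not measure eicosanoid release, but she makes neither claim.

I would accept her reading as written. The risk that an artefact produced this pattern seems low, and I am quite confident that mast cells are the strongest expressers among the cells profiled.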